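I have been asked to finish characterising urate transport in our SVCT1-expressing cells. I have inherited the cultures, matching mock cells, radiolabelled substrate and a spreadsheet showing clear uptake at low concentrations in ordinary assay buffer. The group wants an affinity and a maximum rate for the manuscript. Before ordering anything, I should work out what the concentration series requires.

Solubility will be my constraint, because this transporter needs millimolar urate and neutral buffer will struggle to hold it. At pH 10 I can reach 1.5 mM.

Will that cost me the signal? My instinct says so, since acid slows SVCT1 and urate's second pKa is near 10. But the acid response does not predict the alkaline one, and uptake need not track bulk monoanion. Over five minutes, SVCT1 carries urate about equally well at pH 7.4 and pH 10, so I will plan on a full signal.

The support is thin enough to hide a modest change. My first plate will therefore compare 10 µM tracer in neutral Krebs–Ringer and in a sodium-matched pH 10 version containing 20 mM CAPS. I will subtract each buffer's own mock uptake and put a confidence interval on the ratio.

Given a ratio near one, intact cells and a linear time course, I will collect the alkaline series and fit v = Vmax × S/(Km + S). The manuscript must state the pH, since equal tracer uptake only establishes similar Vmax/Km. Our inhibitor work stays at pH 7.4.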